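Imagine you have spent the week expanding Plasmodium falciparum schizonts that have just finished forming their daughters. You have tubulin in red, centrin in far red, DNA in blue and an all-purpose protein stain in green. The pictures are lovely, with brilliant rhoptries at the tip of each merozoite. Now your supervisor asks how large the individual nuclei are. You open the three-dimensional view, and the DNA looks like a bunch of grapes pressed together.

That green picture arises when an amine-reactive dye, DyLight 488 NHS ester, is applied in plain PBS. Leaving out competing protein seems sensible, and you get dense organelles, but you get poor boundaries. Put the same dye in PBS containing 3% BSA, and you see the red cell membrane, the parasite membrane and the nuclear envelope.

So take an unstained piece through blocking and primaries, then give it 10 µg/mL dye in BSA/PBS with your secondaries and DAPI, for 2.5 hours at room temperature in the dark. Doesn't the block count? No, the albumin has to be in the tube with the dye.

Wash, re-expand and take Airyscan slices every 0.2–0.3 µm. Now calculate DAPI minus green. Because the rims lie between neighbours, removing them deepens the gaps. Threshold automatically, build your surfaces and look for fused or fragmented nuclei.

The evidence is slim and the mechanism unexplained, so please don't call this a lipid stain. Halve a gel, try each diluent, and make sure subtraction leaves the nuclear centres alone.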